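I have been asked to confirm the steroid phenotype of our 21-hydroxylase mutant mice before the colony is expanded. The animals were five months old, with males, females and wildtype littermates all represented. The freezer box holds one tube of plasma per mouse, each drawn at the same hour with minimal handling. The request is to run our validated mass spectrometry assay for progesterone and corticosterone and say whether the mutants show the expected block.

Target selection in these mice gets awkward when the sample is urine. Progesterone is extensively hydroxylated before excretion, so targets borrowed from human metabolism can miss the marker that works in both sexes, a tetrahydroprogesterone with three added hydroxyls. Urinary tetrahydrocorticosterone also says nothing about males, in which it is undetectable regardless of genotype.

My tubes contain plasma, though. I will be measuring the circulating hormones themselves, and I have no excreted form to predict. Progesterone is also the correct precursor, because adult mouse adrenals lack CYP17A1. The requested assay is right.

I will spike the samples with labeled internal standards, extract them, and run them in random order with calibrators, blanks and controls. Progesterone may be a few tens of times higher in mutants, so I will save some plasma for dilution. Then I will compare genotypes separately for males and females. A large progesterone rise will confirm the block, even if residual enzyme activity keeps the fall in corticosterone modest.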